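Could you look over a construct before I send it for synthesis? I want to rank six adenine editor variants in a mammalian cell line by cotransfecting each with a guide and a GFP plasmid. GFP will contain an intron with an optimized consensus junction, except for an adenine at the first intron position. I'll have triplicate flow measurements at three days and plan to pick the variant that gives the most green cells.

Change the second intron base as well, and keep your editable adenine at the first. Editing will then produce a donor with only one wrong base, which can serve as the on state.

Your present design risks being green in every well. Consensus-flanked mouse Vim intron plasmids fluoresce in HEK293T and N2a cells with any one of the two donor bases substituted. That background would leave little room to distinguish six editors. Equally broad tolerance hasn't been established for other introns or single-copy formats, so confirm the design in your own line.

Order the three possible second-base versions, each with a partner in which the first base is already corrected. Add versions with likely bystander edits, especially in the adjoining exon, where one can abolish fluorescence. Don't rely on adenine-to-guanine changes at intron positions three and four to quiet your original design, as they can leave a single mutant on.

Transfect everything separately with a marker and without editor. Then rank your variants on the double mutant that matches marker-only background and has the brightest corrected partner.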